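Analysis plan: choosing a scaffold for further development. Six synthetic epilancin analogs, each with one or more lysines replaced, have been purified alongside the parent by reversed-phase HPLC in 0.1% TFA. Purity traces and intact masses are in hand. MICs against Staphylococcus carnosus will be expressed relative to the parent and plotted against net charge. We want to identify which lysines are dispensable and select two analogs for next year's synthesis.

The usual first move would be to assay the dried fractions in water. However, retained trifluoroacetate can raise MICs at levels harmless to bacteria, and unequal carryover could masquerade as a lysine effect. Weight corrections do not remove it.

All seven peptides will therefore be dissolved in 2 mM HCl, frozen and lyophilized, for three identical rounds. Only afterward will we prepare and quantify aqueous stocks, and only their MICs will inform selection. Because the effect's magnitude is poorly established, we will also assay unexchanged parent at matched molarity, in replicate.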